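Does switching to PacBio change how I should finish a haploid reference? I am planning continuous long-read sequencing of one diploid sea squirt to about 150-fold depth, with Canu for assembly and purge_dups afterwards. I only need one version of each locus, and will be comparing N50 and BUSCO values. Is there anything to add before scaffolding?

Accepted answer: The same issue applies on either instrument. Two alleles can yield two contigs, a single purge may leave too many of these haplotigs, and purging reconstructs nothing.

Should that happen, try filtering the input. Have purge_dups mark haplotigs, map reads uniquely to all contigs with LAST and last-split, and throw out the reads belonging to marked ones. Start Canu over with what is left. Cycle until none are marked, adjusting depth cutoffs as coverage shrinks and retaining each result.

The track record comes from Nanopore and Flye on tunicate genomes of around 60 Mb, where haplotigs run out and contiguity normally improves in the initial cycles. Even there it hasn't been benchmarked against re-purging and joining. With your setup, verify that real sequence survives.

Shortlist cycles that retain BUSCO completeness, and take the one best combining contiguity with low duplication, wherever it falls. Map your unfiltered reads, and reinstate reads or use an earlier cycle if you find unbridged joins or new twofold depth. Scaffold that assembly if it outscores your re-purged, unjoined original. If it doesn't, scaffold the original.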